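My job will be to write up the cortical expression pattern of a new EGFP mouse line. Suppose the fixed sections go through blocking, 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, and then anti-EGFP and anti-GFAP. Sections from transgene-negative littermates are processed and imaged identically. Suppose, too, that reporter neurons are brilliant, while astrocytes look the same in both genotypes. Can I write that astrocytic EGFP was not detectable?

Brilliant neurons next to dark astrocytes would make me hesitate if the stain were a routine one. In fixed CMV-EGFP mouse forebrain, unheated sections show astrocytes only weakly, and heating before the primary antibody brings them out much more strongly. A well-stained neuron therefore can't vouch for the astrocyte beside it.

But this protocol already includes the 80°C Tris and glycine step, ahead of the antibody. That is the very treatment I would have asked for. The comparison is also the right one, because the littermate sections share the heating, the GFAP stain and the imaging settings. Any background from the heat or crossover from GFAP is represented there, and the reporter astrocytes don't rise above it.

Whether those cells make no EGFP or too little to see, the statement about detection holds, and I have no reason to restain. I'll describe the staining conditions in the methods and report that EGFP was strong in neurons and not detectable above control in cortical astrocytes.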